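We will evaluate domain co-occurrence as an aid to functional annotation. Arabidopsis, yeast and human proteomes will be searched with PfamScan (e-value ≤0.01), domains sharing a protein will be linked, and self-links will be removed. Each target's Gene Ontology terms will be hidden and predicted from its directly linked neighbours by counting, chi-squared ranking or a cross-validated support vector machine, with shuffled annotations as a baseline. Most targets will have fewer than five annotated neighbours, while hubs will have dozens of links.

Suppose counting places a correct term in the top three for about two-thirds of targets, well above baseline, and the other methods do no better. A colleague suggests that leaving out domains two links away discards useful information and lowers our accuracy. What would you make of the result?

Let's follow a functional term from its source to our score. PfamScan finds the domains, shared proteins become links, and neighbours pass their terms to the target. A few spurious hits add noise, and domains without annotated partners receive nothing. Could the hidden answer travel back to its owner? We have masked the target and removed self-links, which closes the direct routes. Copying whole-protein annotations onto every constituent domain would open another, but with ordinary curated domain annotations, agreement between partners is the signal we want.

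Next, what gets left behind two links away? Some useful terms certainly do, particularly for targets with only one annotated neighbour. But these domains never share a protein with the target in our data, and many are reached through a hub. If we have three neighbours and one has fifty links, we add about fifty weakly related voters to three relevant ones. Counting then drifts towards common terms. To raise accuracy, the extension must rescue more of the failing third than it spoils among the successful two-thirds, which seems unlikely without careful weighting.

Finally, we turn votes into a top three. Broad terms can earn easy hits, but shuffling preserves their frequency, and we are well above that baseline. The tie between methods also makes sense: with fewer than five neighbours, chi-squared ranking has tiny counts to work with, and the classifier has little to learn beyond which terms are present.

We can therefore take the result as it stands. Direct co-occurrence carries useful functional information, and simple counting offers at least one correct suggestion in three for about two-thirds of the evaluated domains. Our colleague's extension could be tried with hubs and distant neighbours down-weighted, and it may improve coverage, but we should expect little accuracy gain, and probably a loss if it is unweighted.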